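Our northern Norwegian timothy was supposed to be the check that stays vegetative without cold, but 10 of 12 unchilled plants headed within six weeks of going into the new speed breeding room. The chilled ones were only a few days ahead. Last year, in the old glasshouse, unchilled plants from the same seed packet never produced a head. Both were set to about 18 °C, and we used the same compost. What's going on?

Most likely it's daylength. Northern timothy that needs cold at 16 hours can head without it at 20, and speed breeding rooms typically run 22 hours.

1. The glasshouse days were probably too short to replace cold. Compare last year's dates and lamp schedule.
2. Brighter light or more far red may be contributing, so compare the lamps too.
3. The glasshouse may have overheated in sunshine, which suppresses heading in northern timothy. Check the temperature logs.

To test this, split a dozen unchilled vegetative plants between 22 and 16 hours in the new room, using a blackout cover, for eight weeks. Count heads, since stems can elongate without flowering. Heading mainly at 22 hours confirms daylength, in which case run your vernalization tests at 16 hours and state that with the results. If both groups head, try 14 hours. For a check that dependably needs cold, use meadow fescue.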